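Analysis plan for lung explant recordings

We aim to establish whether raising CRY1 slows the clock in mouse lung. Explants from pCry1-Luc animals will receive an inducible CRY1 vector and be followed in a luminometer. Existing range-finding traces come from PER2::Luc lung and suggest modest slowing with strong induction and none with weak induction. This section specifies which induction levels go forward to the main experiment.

Light comes from modified PER2, a CRY1 partner, in the existing traces, but from a separate transcriptional reporter in the planned ones. Reusing the old dose curve could therefore understate the response. In the suprachiasmatic nucleus, pCry1-Luc can show roughly twice the lengthening and respond at doses that look ineffective in PER2::Luc.

We will accordingly keep weak induction and anticipate larger effects. Because that pattern is thinly supported and may differ in lung, we will first run every level in both lines with one vector batch, then size groups from the pCry1-Luc estimates.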